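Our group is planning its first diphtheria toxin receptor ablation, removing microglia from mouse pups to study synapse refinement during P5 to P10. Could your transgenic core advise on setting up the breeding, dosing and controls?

I'd use Cx3cr1-CreER with the Cre-dependent Rosa26-iDTR allele, and pilot it in two or three litters, since neonatal dosing needs tuning.

1. Cross homozygous CreER mice to iDTR heterozygotes. Half the pups will carry DTR, and all will be Cx3cr1 heterozygous, which matters because this receptor affects synapse refinement.

2. Give about 50 µg tamoxifen intragastrically each day from P1 to P3.

3. Pilot diphtheria toxin at roughly 10 to 30 ng/g intraperitoneally on P4 to P6. Microglia rebound within days, so expect to redose around P8. Freeze single-use aliquots and test each lot.

4. Give DTR-negative littermates both drugs as your main control. Include DTR-positive pups given tamoxifen and saline, and balance sexes and litters.

5. Count Iba1 and P2RY12 cells in your target region at P5, P7 and P10, aiming for at least 80 to 90 percent loss. Check GFAP too, as ablation causes inflammation that can itself alter synapses.

6. Weigh pups daily, and arrange humane endpoints and toxin handling approval beforehand.

Peripheral and border macrophages will also be hit, because this schedule leaves no time for turnover. Tmem119-CreER is more selective, but verify neonatal recombination. A CSF1R inhibitor such as PLX5622 avoids the breeding and makes a good independent confirmation, although it also affects other macrophages.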